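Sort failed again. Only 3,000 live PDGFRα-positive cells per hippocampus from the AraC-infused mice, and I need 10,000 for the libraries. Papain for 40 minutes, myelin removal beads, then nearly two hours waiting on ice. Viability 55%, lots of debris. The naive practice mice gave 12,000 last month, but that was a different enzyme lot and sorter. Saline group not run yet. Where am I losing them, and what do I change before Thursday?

My best bet is that many were gone before dissection, because AraC kills dividing OPCs, so 3,000 may be the real yield. But 55% viability and heavy debris suggest the prep is losing cells too, and the practice run can't separate the two because the enzyme lot and sorter also changed.

Before Thursday, I'd run one spare naive mouse with the current lot and sorter. Near 12,000 points to AraC depletion, while another poor yield points to processing. Counting live cells after digestion, after beads and just before sorting will locate the loss. PDGFRα staining of any fixed AraC tissue would confirm depletion directly.

I'd make these changes, in order:

1. Cut the wait to under 30 minutes by staggering preps around the sorter slot. Hold cells cold in buffer with 0.5% BSA.
2. Check the new papain's activity, activate it fully, and compare 20 with 40 minutes using the naive mouse's two hippocampi. Include DNase and triturate gently. Overdigestion can strip PDGFRα, so dim staining among live cells would implicate the enzyme.
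3. Check the bead column's retained fraction for PDGFRα-positive cells. If many are there, rinse more thoroughly, load less, or switch to a Percoll spin.
4. Use a 100 μm nozzle at about 20 psi, have the drop delay checked, and set gates with a viability dye and an FMO control. Collect into coated low-bind tubes, or directly into lysis buffer for bulk RNA.

Even perfect viability would only lift 3,000 to about 5,500, so plan on pooling three or four hippocampi per library, keeping each mouse within one pool and treating each pool as one replicate. Saline samples need the same pooling and should run alongside AraC samples.

If mice are short and this is bulk RNA-seq, a low-input kit will handle 1,000 to 3,000 cells. If the test prep still looks bad, I'd postpone rather than spend the infused animals.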